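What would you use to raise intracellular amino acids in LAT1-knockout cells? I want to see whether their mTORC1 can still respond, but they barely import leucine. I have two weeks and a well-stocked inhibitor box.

I'd use leucine methyl ester, which crosses membranes and is hydrolysed inside. Cycloheximide is tempting, but it can deplete the mTORC1 inhibitors REDD1 and NPRL2. NPRL2 is part of GATOR1, which signals amino acid shortage, so losing it could mimic the response you are testing.

Starve knockout and parental cells in leucine-free medium with dialysed serum for 50 minutes, then titrate about 0.1 to 1 mM ester for 15 to 30 minutes. Make it fresh and keep the dose low, because amino acid esters can swell lysosomes, and don't confuse it with LLOMe, which ruptures them. Blot for phospho-S6K T389 and total S6K. Include vehicle, amino acid refeeding and ester plus 250 nM Torin1, and measure intracellular leucine in parallel wells by LC-MS. In week two, confirm with 5 to 10 mM leucine, which may drive enough uptake through other transporters.

As a fallback, cycloheximide lets amino acids released by protein breakdown accumulate without any import. Add 10 to 50 µg/mL after 50 minutes without amino acids, without changing the medium, and collect at 0, 5, 10, 15, 30 and 60 minutes. Try complete medium too, since the knockouts may already be leucine limited. Avoid bafilomycin or MG132, which cut off the supply. Endogenous NPRL2 turnover is uncertain, so follow it with a knockdown-validated antibody. Unless leucine and phospho-S6K rise before NPRL2 and REDD1 fall, a Torin1-sensitive rise shows only a response to translation inhibition. Emetine shares that caveat. Skip anisomycin, which strongly activates stress kinases.

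If only the parental cells respond, check whether leucine actually rose in the knockouts. If it did, transfect active RagB Q99L with RagC S75N. Rescue would place the defect in upstream amino acid sensing. Request those plasmids now so that they arrive in time.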